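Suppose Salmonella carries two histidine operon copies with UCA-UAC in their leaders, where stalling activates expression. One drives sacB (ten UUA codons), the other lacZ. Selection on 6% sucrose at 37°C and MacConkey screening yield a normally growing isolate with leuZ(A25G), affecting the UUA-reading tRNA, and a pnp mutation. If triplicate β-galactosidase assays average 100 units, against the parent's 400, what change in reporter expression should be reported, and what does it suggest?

In this attenuation system, a ribosome stalled in the leader favours the antiterminator and allows downstream transcription. Less stalling at UCA-UAC should therefore lower expression from both copies, giving sucrose resistance through reduced SacB and paler colonies through reduced LacZ.

One alternative is that the altered tRNA reads the ten UUA codons in sacB poorly, allowing survival without any change at the leader. A defect confined to sacB, however, would leave β-galactosidase near 400 units. Since lacZ also contains UUA codons, a general decoding defect could affect both reporters, but it would have to be severe enough to remove three quarters of LacZ output. UUA occurs throughout Salmonella's genes, including essential ones, so such a defect should noticeably impair growth. Normal growth and the fall in the separately screened reporter make this an unlikely main explanation.

The second issue is attribution, because the isolate carries two mutations. The pnp gene encodes an RNA-degrading enzyme, and its alteration could affect transcript or tRNA turnover. Loss of its activity would more obviously stabilise messages than reduce their expression, but an indirect contribution is plausible. This limits assignment of the effect to leuZ alone without changing the measured difference.

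The result should be reported as a fourfold decrease in reporter expression, from 400 to 100 units, or a 75% reduction relative to the parent. Together with sucrose resistance, it suggests increased attenuation, consistent with less stalling and faster translation through UCA-UAC in the leader. It does not mean that translation is four times faster, since attenuation is an indirect, nonlinear measure of speed. Moving leuZ(A25G) and the pnp allele separately into the parent, alongside a control leader lacking the slow codon pair, would establish which mutation is responsible and whether the effect is specific to that pair.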